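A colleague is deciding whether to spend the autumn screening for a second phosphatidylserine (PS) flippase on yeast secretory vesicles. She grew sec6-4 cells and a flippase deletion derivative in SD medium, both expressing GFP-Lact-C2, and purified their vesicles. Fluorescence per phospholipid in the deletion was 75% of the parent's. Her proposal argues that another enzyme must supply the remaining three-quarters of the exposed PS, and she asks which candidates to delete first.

Before choosing candidates, establish whether any exposed PS remains. After growth in SD, vesicles lacking PS can give roughly two-thirds of the parental fluorescence, which would turn her three-quarters into one-quarter. That background estimate is provisional and depends on the medium, so she needs her own. She should prepare sec6-4 cho1Δ vesicles, which contain no PS, alongside both strains, using the same probe and SD with 1 mM ethanolamine throughout. For each independent preparation, she should calculate (deletion − cho1Δ) / (parent − cho1Δ). A result indistinguishable from zero would remove her argument for the screen.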